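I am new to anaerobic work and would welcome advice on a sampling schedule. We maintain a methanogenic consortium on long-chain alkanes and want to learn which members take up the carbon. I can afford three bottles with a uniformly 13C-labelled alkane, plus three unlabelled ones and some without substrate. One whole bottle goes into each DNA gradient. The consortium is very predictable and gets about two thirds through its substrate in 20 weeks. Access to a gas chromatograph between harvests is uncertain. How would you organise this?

Build the schedule around the possibility that your labelled bottles will run well behind the others. Taking everything at week 20 looks reasonable, because carbon isotope effects are usually slight. Yet your consortium has only proved predictable on ordinary alkane, and the fully labelled form can add many weeks. Stopping too soon would leave little labelled DNA and two communities at unlike stages.

First, treat 20 weeks as your baseline and make sure the labelled incubation can continue for 40.

Second, press for regular use of that chromatograph. Subtract the methane in the substrate-free bottles and divide by the theoretical yield of your alkane, which for hexadecane is 12.25 moles per mole. Stop each treatment when its own value reaches two thirds.

Third, if you must commit to dates blind, sacrifice the bottles singly. Take the unlabelled ones at weeks 18, 20 and 23, or 0.9, 1 and 1.15 times the baseline. Take the labelled ones at weeks 21, 28 and 34, or 1.05, 1.4 and 1.7 times. Week 21 catches a culture that keeps pace, while the two late dates are your real insurance. Triplicates are of little use if all three are premature.

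Fourth, determine methane or remaining alkane for every bottle before you extract it. Choose comparison partners by how much substrate they have converted. A labelled bottle from week 28 could well belong with the control from week 20.

Finally, look for taxa that are more abundant in the heavy fractions than in the same fractions of the partner. If a bottle had already levelled off, some of its labelled taxa may be cross-feeders.

I should add that this delay is unexplained and rests on a small amount of work with hexadecane. My spacing is a hedge, so let your own labelled timings supersede it. Should both treatments trace the same curve, harvest them together next time.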